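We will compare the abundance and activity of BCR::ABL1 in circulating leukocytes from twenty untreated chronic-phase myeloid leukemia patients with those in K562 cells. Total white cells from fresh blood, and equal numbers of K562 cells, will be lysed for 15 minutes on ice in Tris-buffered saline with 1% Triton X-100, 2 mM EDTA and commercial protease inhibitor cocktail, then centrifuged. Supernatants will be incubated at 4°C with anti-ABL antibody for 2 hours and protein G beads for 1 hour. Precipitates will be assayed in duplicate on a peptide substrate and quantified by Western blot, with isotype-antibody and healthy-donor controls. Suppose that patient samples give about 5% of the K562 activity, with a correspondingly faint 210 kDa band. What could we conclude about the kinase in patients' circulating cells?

The fate of a BCR::ABL1 molecule here depends on the cell that contains it. In chronic-phase blood, that cell is usually a neutrophil or a granulocyte precursor, packed with elastase, cathepsin G and proteinase 3. While the cell is intact, granule membranes keep these enzymes away from the cytoplasmic kinase. Within moments of adding Triton, those membranes dissolve, and a large protein with long, exposed flexible regions meets concentrated, already active proteases.

Cold slows cleavage without stopping it. EDTA does not inhibit these serine proteases, and ordinary cocktails act too slowly or incompletely against such a load. The kinase spends 15 minutes in this mixture, then the centrifugation, then three more hours with antibody and beads, because soluble proteases remain in the supernatant. A single cut can remove it from the 210 kDa band or separate its catalytic domain from the antibody epitope. In K562 lysate, which has little of this granule content, the same molecule largely survives.

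A 95% loss requires only a little over four half-lives, or one about every 45 minutes, and cleavage in granulocyte lysates can be far faster. Matching falls in band and activity are just what destruction would produce. Isotype controls cannot reveal it, and healthy donors have no fusion protein to lose. K562 cells also carry amplified BCR::ABL1, so some true difference is expected, but its size cannot be recovered from these data.

The result would therefore not establish that circulating cells contain little kinase or that it is inactive. The 5% figure most likely reflects heavy degradation after lysis, on top of lower expression. Lysing K562 cells together with patient or donor granulocytes should expose this through loss of the K562 band. Abundance should be measured after treating intact cells with trichloroacetic acid or lysing directly in boiling SDS, and activity by phospho-CRKL in promptly fixed cells, with and without imatinib. Immunoprecipitation is trustworthy only with a granulocyte-depleted fraction or a protease-blocking procedure that passes the mixing test.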